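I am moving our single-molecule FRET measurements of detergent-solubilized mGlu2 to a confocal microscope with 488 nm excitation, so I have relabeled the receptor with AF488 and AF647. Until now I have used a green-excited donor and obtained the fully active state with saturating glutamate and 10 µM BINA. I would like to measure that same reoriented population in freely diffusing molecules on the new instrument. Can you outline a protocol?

The most important change is to lower BINA to 1 µM. Although the pharmacology is the same, BINA adds fluorescent background when illuminated at 488 nm. At 10 µM it outnumbers a 50 pM receptor by 200,000 to one, so even weak emission can hide single molecules. With saturating glutamate, 1 µM should let bursts stand out and still reorient the domains fully.

1. Dilute your BINA stock tenfold and add the usual volume, which preserves the solvent fraction.

2. Combine 30 to 100 pM receptor with 10 mM glutamate and 1 µM BINA. A suitable buffer is saline at pH 7.4 with 0.005% LMNG, 0.0005% CHS and 0.005% GDN.

3. Measure buffer without protein, both with and without ligand, at your acquisition power. You need a rate well under the burst threshold, roughly the inverse of the longest allowed gap between photons. A gap of 0.16 ms gives about 6 kHz.

4. Use your old green-excited reorientation sensor to check that 1 and 10 µM produce matching active fractions. A domain-closure sensor cannot answer this, because saturating glutamate already closes most domains without BINA.

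5. Collect the AF488 bursts and correct each channel in each ligand condition using corrected counts = raw counts − background rate × burst duration. Leftover donor background pushes apparent FRET down and stoichiometry up. No correction brings back events that were never detected, which is why the dilution comes first.

6. Judge agreement with your earlier work by state populations, since efficiencies depend on the dyes, and record the dose beside each result.

Treat 1 µM as a practical starting value. The background is known from a qualitative observation on a single setup, with no reported size or spectrum, so your blanks matter. Repeat the saturation check whenever you change detergent, agonist or receptor variant. If no dose is both saturating and dim enough, return to a redder donor.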